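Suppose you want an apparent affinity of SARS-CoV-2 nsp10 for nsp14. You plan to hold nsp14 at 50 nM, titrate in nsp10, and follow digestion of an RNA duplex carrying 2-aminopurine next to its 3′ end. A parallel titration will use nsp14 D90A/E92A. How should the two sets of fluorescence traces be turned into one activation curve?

A rise in the D90A/E92A wells can itself depend on nsp10. At least one preparation gives a slow 2-aminopurine signal with its partner and almost none without it. Other labs detect no activity by FRET or gels, so yours needs measuring.

At nsp10 concentration x, write each slope as blank drift, b, plus a protein contribution:

Wild-type slope = b + W(x)

Mutant slope = b + M(x)

Their difference is W(x) − M(x), which equals the curve you want only if M is zero. If M grows with x, subtraction lowers the plateau and may shift the midpoint.

To examine M, run a no-enzyme blank, separately purified mutant and nsp10 individually, and their mixture, using your highest nsp10 concentration. Keep reading long after wild type levels off. A subunit that rises about as much as the mixture needs repurifying. A rise requiring both probably reflects mutant catalysis, but stray wild type would look identical, so repeat with fresh protein from equipment that has never handled wild type.

For the affinity, fit wild-type slope minus b, and plot the mutant separately.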